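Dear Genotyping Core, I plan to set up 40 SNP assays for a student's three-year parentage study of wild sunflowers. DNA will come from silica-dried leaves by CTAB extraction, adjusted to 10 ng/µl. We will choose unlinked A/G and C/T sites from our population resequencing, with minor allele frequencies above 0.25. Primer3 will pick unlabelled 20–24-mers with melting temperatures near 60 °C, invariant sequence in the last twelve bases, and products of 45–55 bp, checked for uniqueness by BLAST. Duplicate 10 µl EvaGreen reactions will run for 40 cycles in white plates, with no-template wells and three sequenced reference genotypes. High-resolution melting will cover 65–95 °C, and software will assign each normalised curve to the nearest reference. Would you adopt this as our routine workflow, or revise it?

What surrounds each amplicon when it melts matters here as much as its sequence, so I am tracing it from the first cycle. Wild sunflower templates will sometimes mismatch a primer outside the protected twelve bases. What happens if only one of a plant's two chromosomes carries that mismatch? The primer can still extend, but it may anneal less often, so that allele enters exponential amplification late. Its copies then match the primer perfectly and multiply at the normal rate, which preserves the deficit. Salts from the extract are greatly diluted in the reaction, but this imbalance lasts right through to the melt. If one allele makes up a fraction p of the product, random reannealing gives 2p(1−p) heteroduplexes, or 50% when balanced, 32% at 80:20 and 18% at 90:10. The early-melting shoulder shrinks, and nearest-reference assignment risks calling the plant homozygous for the well-matched allele.

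Your controls could all pass while this happens. Duplicates share the same chromosomes and would agree on the wrong call. No-template wells contain no alleles to skew. The three references show only how those particular plants amplify, and they may well lack the variant.

How much a given mismatch matters probably depends on its type, its position and the annealing temperature, but even occasional false homozygotes could exclude true parents. I would therefore make one revision before ordering primers. Use your resequencing data to require that all 20–24 bases of both primer sites are invariant, and choose another SNP wherever that is impossible.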